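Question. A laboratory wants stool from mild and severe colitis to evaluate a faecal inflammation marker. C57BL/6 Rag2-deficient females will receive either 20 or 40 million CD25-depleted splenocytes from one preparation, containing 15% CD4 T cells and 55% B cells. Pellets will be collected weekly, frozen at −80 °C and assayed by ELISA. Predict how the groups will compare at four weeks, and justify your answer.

Model answer. The design uses the quantity of a mixture to set the strength of a response. This is unreliable when the mixture can generate both the response and its brake. If the brake needs a minimum number of founding cells, raising the total may engage it without altering any starting percentage.

Here conventional CD4 cells drive inflammation, but some also convert into regulatory T cells (Tregs). The two doses supply 3 million and 6 million CD4 cells. In this model the larger pool is known to restore regulation, provided that B cells and residual CD25−Foxp3+ cells accompany it, and CD25 depletion leaves both behind.

I therefore expect severe colitis at 20 million and little or none at 40 million. A good marker would read lower in the supposedly severe group, and might be discarded for reporting the truth.

Doubling whole depleted splenocytes can abolish disease, so the laboratory cannot borrow its expectations from purified CD4 transfers, which remain colitogenic at 6–10 million cells. It should use 20 million splenocytes and seek its range of severity by sampling early and late. Since the threshold may vary between facilities, any higher dose needs a pilot alongside that one, with blood Tregs measured on days 14 and 28. Samples should be labelled mild or severe from colon histology taken at fixed times.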